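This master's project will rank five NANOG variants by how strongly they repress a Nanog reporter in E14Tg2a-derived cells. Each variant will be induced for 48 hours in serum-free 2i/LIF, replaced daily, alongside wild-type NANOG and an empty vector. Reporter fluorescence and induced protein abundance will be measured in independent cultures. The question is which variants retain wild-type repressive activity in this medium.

For each construct and replicate, we will divide the background-corrected median fluorescence of induced cells by that of matched uninduced cells. Repression will be calculated as one minus this ratio. The empty vector will reveal any effect of the inducer, and protein measurements will help distinguish weak repressors from poorly expressed variants. All cultures will share feeding and harvest times.

The medium would need reconsidering if repression in 2i were to be taken as evidence of ERK independence. Phosphorylated ERK returns in these cells about 8 hours after feeding with 2i, although laboratories' observations are not uniform. Such a claim would call for serum/LIF with and without 1 µM PD0325901, together with blots of our own cultures early and late in the feeding interval.

Our comparison, however, concerns differences among proteins in one shared medium and makes no assumption that ERK is off. It requires conditions in which wild-type NANOG represses its gene, and 2i provides them. We will therefore keep 2i/LIF and rank the variants against wild type as planned.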